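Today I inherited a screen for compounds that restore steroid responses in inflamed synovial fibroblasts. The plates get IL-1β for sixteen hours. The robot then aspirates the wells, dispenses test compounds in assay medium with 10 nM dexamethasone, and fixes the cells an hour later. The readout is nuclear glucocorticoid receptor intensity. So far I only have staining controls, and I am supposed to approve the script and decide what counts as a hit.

Each well's signal comes from receptor that accumulates in nuclei during the final hour, in whatever the robot has just dispensed. Here that liquid has no IL-1β. Sixteen hours of exposure sounds durable, but an effect that builds slowly can vanish within an hour of washout. In lung epithelial cells, I would expect about a 30% deficit with cytokine throughout and little or none after removal. My screen might have nothing to rescue.

I will add IL-1β to the challenge medium at its overnight concentration. Because my expectation comes from a single line of another cell type, I will first pilot cytokine before, during, in both periods and in neither. All four get steroid and identical aspiration, with vehicle and cytokine-only controls beside them. IL-1 receptor antagonist at 1 µg/mL throughout can test reversal.

If continuous exposure gives a reproducible deficit across independent runs, I will score percent rescue as 100 × (compound − continuous) / (steroid only − continuous). The hit threshold can wait until I know that this denominator comfortably exceeds the noise.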